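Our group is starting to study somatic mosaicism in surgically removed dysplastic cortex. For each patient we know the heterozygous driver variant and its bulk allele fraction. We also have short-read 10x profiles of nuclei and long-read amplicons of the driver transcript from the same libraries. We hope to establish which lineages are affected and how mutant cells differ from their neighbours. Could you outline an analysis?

Base lineage claims on molecules that both platforms detected. Consensus calling with barcode matching alone sometimes produces several times more mutants than the DNA supports.

First, tabulate the short-read barcode and UMI combinations for the driver gene in nuclei passing QC. Long reads matching a combination are strict, while permissive reads need just the barcode. Process each collection into quality-weighted molecule consensuses and then nuclear genotypes.

Next, for every patient, calculate the expected mutant proportion as 2 × bulk allele fraction × mean(1 − 0.5^n), with n being each genotyped nucleus's UMI count. Increase read and UMI requirements where calls greatly exceed it.

Then let strict genotypes alone define affected lineages, withholding judgement where coverage is poor. Permissive genotypes add power for expression comparisons inside those lineages, provided strict results share their direction.

Finally, reserve tissue for single-nucleus DNA genotyping, since strict accuracy has not been established. Laboratories differ over whether microglia harbour these variants, so any mutant microglia passing strict calling deserve that test before exclusion.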